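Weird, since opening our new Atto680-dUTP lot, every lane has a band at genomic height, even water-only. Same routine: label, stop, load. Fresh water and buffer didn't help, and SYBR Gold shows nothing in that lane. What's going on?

My best bet is a fluorescent impurity in the new dUTP lot. Some batches of Atto680-dUTP contain material that runs with genomic DNA on agarose, far behind the free nucleotide. A band in the water control with no SYBR Gold signal is unlikely to be genomic DNA, and loading without cleanup puts everything from that tube on the gel.

Run the new nucleotide alone in loading buffer at its usual dilution, beside the old lot if any remains. Add lanes with nucleotide plus stop solution, and complete water reactions with and without enzyme. A band from nucleotide alone implicates the lot. One that needs stop solution or enzyme suggests a dye complex, and proteinase K should remove it if protein is responsible. Trace labelled DNA is less likely, but would disappear with DNase, added before any EDTA.

For your next attempt, pass every stopped reaction through a P30 gel-filtration spin column, which retains the impurities while DNA flows through. Take water and no-polymerase controls through the same cleanup. Both should be nearly blank. If not, purify again, and in case of aggregates, spin the stock at top speed for ten minutes and pipette from the top. Magnetic beads or ethanol precipitation are fallbacks if they clear those controls, though aggregates can pellet too.

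If the nucleotide alone gives the band, send the supplier the image and request a different lot, testing that one too. Don't rescue the affected gels by subtracting the water lane, because the artefact may vary between lanes. Treat those intensities as upper bounds, and clean up and rerun any leftover reactions.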